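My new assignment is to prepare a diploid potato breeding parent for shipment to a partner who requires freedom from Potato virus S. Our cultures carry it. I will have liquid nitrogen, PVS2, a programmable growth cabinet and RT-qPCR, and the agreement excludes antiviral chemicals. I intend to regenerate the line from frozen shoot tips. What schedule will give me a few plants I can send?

My default would be to borrow the storage protocol with the best regrowth, but that would hand me plants still carrying virus S. Cutting the PVS2 time right down would give me fewer plants, also infected.

So I need to treat the shoots first. Ribavirin would be my preference, but the agreement leaves me with heat. That means two weeks of 16-hour days at 40°C and nights at 28°C. Then I can excise 1 mm tips, preculture them on sucrose, give them 60 minutes of PVS2 and freeze them.

I should expect roughly 10–25% regrowth, with a fifth to two-thirds of those plants clean. At the low end, that is about two clean plants per hundred tips, and I must see how this particular parent responds.

Could I skip the heat and expose for 135 minutes before freezing? That occasionally works, but the evidence is slight and I would lose at least 95% of the tips. With a cabinet available, I needn't gamble.

I'll book the cabinet, cut a few hundred tips, and ship only lines that test negative at three months and again after three months in the greenhouse.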